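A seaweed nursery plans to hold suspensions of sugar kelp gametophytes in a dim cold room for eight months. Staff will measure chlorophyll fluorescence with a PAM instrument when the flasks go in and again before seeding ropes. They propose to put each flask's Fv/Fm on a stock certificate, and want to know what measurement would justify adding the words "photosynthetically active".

The certificate claims a flow of electrons, so work backwards from what determines that flow.

1. Electron flow through photosystem II is proportional to the photons arriving, the share delivered to that photosystem and the efficiency with which they are used.

2. The first factor is the irradiance E. The second is conventionally set to 0.5. Leaving absorption unmeasured makes the result a relative rate.

3. Fluorescence supplies the third factor. An illuminated sample emits a signal F. A saturating flash temporarily blocks photochemistry and pushes the signal to Fm′, so the efficiency just before the flash was (Fm′ − F)/Fm′.

4. Multiplying gives rETR = 0.5 × E × (Fm′ − F)/Fm′. If E were 100 µmol photons m⁻² s⁻¹, F were 300 and Fm′ were 400, rETR would be 12.5. If both signals were 400, it would be zero.

5. Fv/Fm is the corresponding efficiency after darkness, with no sustained light to process. Either of those imagined flasks could have a respectable value, so it cannot stand in for the third factor.

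Such a separation occurs in Greenland glacier ice algae, whose mixed communities still give about 0.5 after five months at 4 °C while transport is undetectable. It is unproven for kelp, which makes the following a starting procedure to check on fresh gametophytes.

Dark-adapt a sample for 5 minutes or longer and take Fv/Fm. Follow immediately with a rapid light curve of nine rising steps, each lasting 20 seconds. The ice algal range is 0 to 3,480 µmol photons m⁻² s⁻¹, so adjust it to resolve the rise and plateau in fresh kelp. Calculate rETR at every step, and compare the maximum before seeding with the maximum on entry.

Should the curve lie flat, try a thicker suspension and weaker steps first. Use filtered medium and active gametophytes diluted to matching fluorescence to confirm that transport would be visible.

Print "photosynthetically active" only for flasks with measurable transport.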